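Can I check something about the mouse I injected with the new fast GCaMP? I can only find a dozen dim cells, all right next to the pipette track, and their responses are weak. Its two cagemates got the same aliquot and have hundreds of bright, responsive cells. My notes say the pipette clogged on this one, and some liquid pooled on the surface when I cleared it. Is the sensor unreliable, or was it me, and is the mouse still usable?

It was almost certainly the clogged injection, which happens to everyone. Most of the virus probably ended up on the surface, and the two cagemates show that the sensor and aliquot are fine.

- I'd leave this mouse out of the dataset, since a dozen dim cells beside a track aren't representative. It is still useful for practice or rig testing.
- If it's under three weeks since injection, look again in a week or two, but expect little. Reinject only if access and your animal protocol allow.
- Next time, bevel the tip to about 20 to 30 µm, watch that the meniscus moves, inject at 20 to 50 nl/min, and wait five to ten minutes before withdrawing. If it clogs, clear or replace it outside the brain.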